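Skimming, I'd have taken agreement among three-species analyses as confirmation of weak gene flow. But with one sequence per species, that support can disappear when more species are included, possibly because of blended parental sequences and poorly estimated population sizes.

My other reading concerns plankton diets predicted from environmental RNA. A seasonal switch can depend on which database assigns transcripts to species, probably because reference gaps resemble inactive genes. Resampling reads won't show it. Both analyses look secure because their checks leave an influential choice untouched.

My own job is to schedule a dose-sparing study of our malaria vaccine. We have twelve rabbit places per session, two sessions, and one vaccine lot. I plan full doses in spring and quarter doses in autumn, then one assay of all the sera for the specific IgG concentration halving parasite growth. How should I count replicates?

Session is my database, or my species set. Twelve rabbits give me only one session per dose, so my interval would be too narrow. Identically vaccinated cohorts can differ two- to threefold in potency per microgram of specific IgG, though the evidence is thin and the cause unknown. I could invent a dose penalty or miss one, and neither reanalysis nor joint assaying would rescue me.

I'll randomize each session to five full doses, five quarter doses and two negative controls, checking that between-animal scatter permits adequate precision. I'll assay each session's sera when collected, estimate log potency ratios within sessions, then combine them. Retested spring sera will serve only to check drift against their original values and, if stable, cohort effects against autumn's full-dose group.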